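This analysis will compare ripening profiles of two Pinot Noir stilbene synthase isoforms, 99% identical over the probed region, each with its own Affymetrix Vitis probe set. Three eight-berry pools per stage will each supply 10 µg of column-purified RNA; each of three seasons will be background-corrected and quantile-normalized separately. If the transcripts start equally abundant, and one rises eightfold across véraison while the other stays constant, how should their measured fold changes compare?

The thing to examine is whether separate probe sets really give you separate measurements. Affymetrix expression arrays use 25-base probes and were designed around transcripts distinct enough for each probe to have essentially one target. Your stilbene synthases lack that property. At 99% identity, with differences scattered randomly, roughly 78% of probes would match both transcripts perfectly. Most others would have a single mismatch, which often weakens binding only partly. Even probes deliberately placed over the differences would discriminate imperfectly, and probe-set summarization follows the majority.

Both sets will therefore largely measure the combined pool. If each transcript starts at one unit, the total goes from two to nine, a 4.5-fold rise. To recover something near eightfold and no change, cross-hybridization would have to be tiny: even 10% would give about 7.4-fold and 1.6-fold. Here it is likely to be close to complete.

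Normalizing seasons separately matters much less. It can shift absolute intensities between years, but your fold changes are calculated within seasons. Agreement across seasons would not validate isoform specificity, though, because the same cross-hybridization recurs every year.

You should expect nearly identical measured profiles, both rising roughly four- to fivefold, perhaps with a slight edge for the induced isoform. Background compression or other stilbene synthase family members could shift that shared value. The constant isoform will falsely appear induced, so don't read the match as co-regulation. Check the probe sequences against both transcripts, report the signal as combined expression, and separate the isoforms by validated variant-specific RT-qPCR or amplicon sequencing across the distinguishing bases.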